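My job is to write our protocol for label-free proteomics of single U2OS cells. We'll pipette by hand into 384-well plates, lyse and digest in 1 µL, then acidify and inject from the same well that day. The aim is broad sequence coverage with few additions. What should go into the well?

With no clean-up, every extra treatment brings contaminants or losses, so I'm inclined to strip the chemistry bare. But some treatments exist to put a variable group into one known state. Take them all away and the molecules carrying it may be spread among forms that nobody searches for.

For me that means cysteine. If I drop both reduction and alkylation, I could lose nearly all its peptides, probably to disulfides and oxidation, and accept the gaps as the price of tiny samples.

I can drop alkylation alone. Dithiothreitol (DTT) can go in with the enzymes, and the acid I'm adding anyway should restrain reoxidation. My draft mix, made fresh, is 100 mM TEAB at pH 8.5, 1 mM DTT, 0.01% dodecyl maltoside, 3 ng/µL trypsin and 1.5 ng/µL Lys-C for more complete cleavage. After two hours sealed at 50 °C, I'll add 3 µL of 0.5% TFA and chill. Fixed carbamidomethylation must be off.

Since this doesn't help in every lab, the first plate will compare 0, 0.5, 1 and 2 mM DTT, without match-between-runs. I'll write in the lowest concentration at which cysteine precursors plateau with no penalty in totals or missed cleavages.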